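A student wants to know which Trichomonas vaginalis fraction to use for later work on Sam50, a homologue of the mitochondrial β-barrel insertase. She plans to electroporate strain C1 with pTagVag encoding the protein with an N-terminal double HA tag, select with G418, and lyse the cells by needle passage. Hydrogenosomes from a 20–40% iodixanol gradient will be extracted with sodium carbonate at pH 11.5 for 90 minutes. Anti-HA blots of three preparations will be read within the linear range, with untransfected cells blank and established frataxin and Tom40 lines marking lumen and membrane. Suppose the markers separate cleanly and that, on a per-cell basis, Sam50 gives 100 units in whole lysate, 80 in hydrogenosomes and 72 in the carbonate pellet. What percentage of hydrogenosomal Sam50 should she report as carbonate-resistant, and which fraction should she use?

The first thing I would weigh is whether the HA tag could send Sam50 somewhere the native protein does not go. That would be a serious concern for a lumenal protein with an N-terminal presequence. Sam50, however, belongs to the outer-membrane β-barrels, whose targeting and insertion depend on features near the C-terminus, which your construct leaves free. To change your choice of fraction, the tag would have to redirect most of the protein. With 80 of 100 units recovered in hydrogenosomes, exactly where Sam50 is expected, that is very unlikely. The missing 20 units are consistent with ordinary fractionation losses.

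The other possibility is that overexpressed protein forms aggregates, which could pellet after carbonate without being in a membrane. To mislead you, these would have to make up much of the signal and also band with hydrogenosomes in iodixanol. Protein aggregates are generally denser than the organelles, so a large contribution is unlikely. The clean separation of frataxin from Tom40 also shows that the extraction releases soluble contents while retaining a comparable barrel.

Report 90% of hydrogenosomal Sam50 as carbonate-resistant, from 72 divided by 80. The figure of 72% describes recovery from whole lysate, which is a different quantity. Use the hydrogenosomal membrane fraction, meaning the carbonate pellet, where the tagged protein behaves as an integral membrane protein. If the later work needs native complexes or insertion activity, take the gradient-purified hydrogenosomes before extraction, since pH 11.5 can disrupt both.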